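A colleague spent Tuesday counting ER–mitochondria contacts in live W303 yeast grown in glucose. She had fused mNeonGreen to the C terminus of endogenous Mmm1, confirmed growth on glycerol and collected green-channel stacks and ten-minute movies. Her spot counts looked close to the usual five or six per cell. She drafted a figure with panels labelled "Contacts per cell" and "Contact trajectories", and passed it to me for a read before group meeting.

For now, both panels should say "Mmm1 foci". With a C-terminal tag, this ER protein forms foci lacking both a neighbouring mitochondrion and detectable partner subunits in around a quarter of cells. Green-only images cannot tell you which trajectories belong to them.

Neither of her checks would expose this. Cells can respire while carrying stray foci, and one extra focus in every fourth cell adds just 0.25 to a mean of 5.5, or about 5%. Her average may therefore be nearly right while individual tracks are misidentified.

I recommend repeating the imaging with endogenous Mdm12-mNeonGreen and a red matrix marker, covering whole cells in 0.2–0.3 µm steps. She should inspect single slices, accept foci on or beside a mitochondrion, and confirm that association throughout each track. A newly appearing focus should last one minute before it counts.

If the Mmm1 strain has to stay, it needs the same marker and preferably a second tagged subunit. She should then drop unassociated foci and state what proportion of foci and cells this involved. Keeping only the long-lived tracks is not a validated substitute.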